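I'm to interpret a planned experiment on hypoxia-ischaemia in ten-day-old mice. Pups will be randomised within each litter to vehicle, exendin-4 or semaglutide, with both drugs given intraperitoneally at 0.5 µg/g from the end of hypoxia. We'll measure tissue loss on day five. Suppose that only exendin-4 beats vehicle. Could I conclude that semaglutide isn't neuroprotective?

Most people would ask about litter effects, but randomising within litters covers those. I'm more concerned that two unlike agents get just one operating point. A failure there can reflect distance from an agent's optimum as easily as lack of ability. Stem-cell-derived lung cells get misjudged this way: grown with the fibroblasts that primary cells need, they lose the very markers on which the two are compared.

Here the dose suits exendin-4, and semaglutide bears the cost. In injured pups it can cause early, day-long hypoglycaemia and deaths at 0.5 µg/g, unlike exendin-4. Since low glucose aggravates brain damage, a null would probably be benefit and harm cancelling. I could say only that this regimen failed.

To say more, I need deaths by group and blood glucose from injured pups at baseline, half an hour, 2 hours and 24 hours. I'll request vehicle, 0.25 and 0.5 µg/g semaglutide, each with and without oral glucose starting at 2 mg/g. Only if glucose stays normal unaided will I turn first to brain exposure, timing or statistical power.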